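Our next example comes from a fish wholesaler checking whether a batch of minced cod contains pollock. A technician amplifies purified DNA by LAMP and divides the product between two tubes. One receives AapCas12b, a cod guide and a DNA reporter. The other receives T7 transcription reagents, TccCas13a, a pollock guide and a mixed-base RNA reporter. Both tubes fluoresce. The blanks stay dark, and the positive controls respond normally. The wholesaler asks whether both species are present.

Notice that the product was divided before either nuclease was added. AapCas12b never touches the RNA reporter, and that settles how we read this result.

You would have reason to hesitate if both detection reactions shared a tube. There, AapCas12b activated by cod could cut the mixed-base RNA and imitate pollock. Laboratories differ on whether that happens, so anyone merging these reactions should first run cod target alone and inspect the RNA channel. If it lit, they would keep TccCas13a only as an internal control and turn to HheCas13a, after confirming its one-pot signal, with the poly(U) reporter that AapCas12b spares.

Here, the pollock tube may hold plenty of cod amplicon, but it holds no Cas12b for that amplicon to activate. There is no reason to replace an enzyme, change a reporter or add a cross-cleavage screen. Read each tube against its own blank and positive control, as you normally would. The controls behaved and both sample tubes are positive, so report that cod and pollock DNA were detected.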